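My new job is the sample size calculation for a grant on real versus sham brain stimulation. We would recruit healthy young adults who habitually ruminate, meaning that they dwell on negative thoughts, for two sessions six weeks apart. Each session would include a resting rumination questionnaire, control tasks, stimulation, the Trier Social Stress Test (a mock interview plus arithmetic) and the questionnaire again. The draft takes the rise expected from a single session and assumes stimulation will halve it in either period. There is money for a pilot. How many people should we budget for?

I can't assume the same rise in both periods. In this population and procedure, about 40% rise reliably above the early baseline at first exposure, and almost nobody does at the second. The draft could be budgeting to halve an increase that won't show up. Pulse, felt stress and negative mood still go up, so they won't reveal the problem.

My default is therefore parallel groups with one exposure. For 80% power at two-sided 0.05, I need about 16 × (σ/Δ)² people per arm, where σ is the outcome's standard deviation and Δ is the treatment difference.

To consider a crossover, I'd pilot both sessions:

1. I'd collect ratings after matched 7-minute rests before and after stress, plus one immediately before the stressor.
2. Against each baseline, I'd calculate everyone's reliable change index, (post − pre) / (SD × √(2 × (1 − r))). SD is the baseline standard deviation and r is the questionnaire's reliability. The denominator stays fixed across sessions.
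3. For each session, I'd plot raw scores and count indices above 1.96, below −1.96 and in between. Error alone puts about 2.5% in each tail. Decreases wouldn't prove relief, because they could predate the stressor.

If only session two shows no mean rise and near-chance increases against both baselines, I size for one exposure. If scores rise only from the immediate rating, I report both results without declaring failure, noting that this rating didn't follow rest. Similar rises at both sessions would justify a crossover that models treatment order. If a crossover is imposed regardless, I'll allow for just 2–5% rising reliably above the early baseline in session two and prespecify a first-session comparison.

Reading this, our grant coordinator asks, "Why does it vanish, and would knowing change your budget?"

The cause is unsettled. The interview may lose its novelty, or the early rating may conceal a dip followed by a real rise. One exposure with both baselines serves us either way, so I'm costing two parallel arms.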